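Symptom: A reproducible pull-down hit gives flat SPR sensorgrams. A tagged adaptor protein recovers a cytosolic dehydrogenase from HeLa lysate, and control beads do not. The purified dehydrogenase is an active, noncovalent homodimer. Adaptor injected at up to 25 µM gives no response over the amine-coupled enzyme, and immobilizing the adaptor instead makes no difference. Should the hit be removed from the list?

Action: Test the monomer first. The adaptor may recognize the dimer interface, which is exposed on free subunits in lysate but buried in both SPR orientations. Couple the enzyme sparsely, with light activation. Pulse with 10 mM glycine for 30–60 seconds, stepping from pH 3 toward pH 2, until the immobilized response in running buffer halves. Reinject the adaptor. Keep the hit if binding is specific and concentration dependent, and drop it if the halved surface is negative. Without halving, it remains unresolved. Evidence for this approach is limited, so check specificity against an unrelated acid-treated protein.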